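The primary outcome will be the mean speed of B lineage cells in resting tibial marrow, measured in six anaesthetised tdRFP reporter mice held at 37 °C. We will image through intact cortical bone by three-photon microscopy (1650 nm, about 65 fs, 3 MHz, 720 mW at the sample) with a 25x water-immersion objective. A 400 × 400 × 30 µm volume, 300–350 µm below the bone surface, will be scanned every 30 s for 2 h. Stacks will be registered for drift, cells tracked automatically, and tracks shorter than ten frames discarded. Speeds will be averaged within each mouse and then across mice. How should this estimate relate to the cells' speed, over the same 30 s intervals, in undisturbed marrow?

Let's start with where the light goes. Water absorbs appreciably at 1650 nm, so much of our 720 mW becomes heat within a millimetre or two. Three-photon imaging of living tissue at this wavelength normally uses tens of milliwatts. If we deposit even 200 mW over a region a millimetre in radius, conduction gives a rough rise of 30 °C. Perfusion, immersion water and pauses between stacks will reduce that, but a few degrees already alter motility, and we repeat this for two hours. Holding the mouse at 37 °C cannot prevent local heating.

Next we check the pulses. Dividing 720 mW by 3 MHz gives 240 nJ. Bone attenuates this strongly, but even a few percent reaching the focus exceeds the nanojoule or two usually considered safe, especially beneath thinner cortex.

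We should therefore expect injured marrow and a mean speed below the undisturbed value, probably substantially so. Mild warming might briefly accelerate cells, but slowing and arrest should dominate. We need to cut power to tens of milliwatts, lowering the repetition rate or choosing thinner bone to retain signal. Then we should confirm that speed and blood flow stay stable over time and across powers.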